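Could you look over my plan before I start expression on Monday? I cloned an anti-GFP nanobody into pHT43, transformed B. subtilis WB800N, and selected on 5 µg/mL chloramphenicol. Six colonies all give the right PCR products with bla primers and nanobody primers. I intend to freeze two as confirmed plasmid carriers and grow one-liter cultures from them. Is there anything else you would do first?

Your host shares sequence with pHT43. WB800 strains carry a pBR322-derived chromosomal insertion containing bla, the ColE1 origin, partial tetA, and cat (with neo inserted in WB800N). Consequently, bla amplifies without transformation, and recombination can give resistant, nanobody-positive colonies lacking free plasmid. Move to a clean background such as KO7 if possible. Otherwise, miniprep all six plus untransformed WB800N after lysozyme treatment (1 mg/mL, 30 minutes, 37 °C). Run them undigested and digested alongside your construct. Freeze only those with free plasmid and every predicted fragment, provided the host shows neither.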